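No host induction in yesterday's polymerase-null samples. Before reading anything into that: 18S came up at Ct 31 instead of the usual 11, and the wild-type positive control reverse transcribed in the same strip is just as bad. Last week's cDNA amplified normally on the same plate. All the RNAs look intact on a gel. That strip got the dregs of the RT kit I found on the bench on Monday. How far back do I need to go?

Go back only to the reverse transcription. A 20 cycle shift in 18S is roughly a millionfold loss, and the positive control failed too, so this run says nothing about the polymerase-null. Last week's cDNA clears the qPCR, and the gel argues against degraded RNA.

The likeliest cause is dead enzyme or spoiled reagents in the bench kit, so discard it. Next would be a component missing from the master mix or the wrong cycler program. Inhibitor carryover is a distant third, worth considering if these RNAs were extracted together.

Repeat from the same RNA with a properly stored kit, using your usual input (typically 500 ng to 1 µg per 20 µl). Check that it includes random primers, since oligo(dT) alone copies 18S poorly. Include a no-RT control and the RNA behind last week's good cDNA, then run 18S alone before spending a full plate.

If everything returns to about Ct 11, run your targets, and confirm that wild type induces before interpreting the mutant. If only last week's RNA works, suspect inhibitors and try tenfold less input, or clean up the new RNAs by column or ethanol precipitation. If that RNA fails too, check the program and reaction setup. You would only need new infections if the RNA runs out or cleanup fails.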